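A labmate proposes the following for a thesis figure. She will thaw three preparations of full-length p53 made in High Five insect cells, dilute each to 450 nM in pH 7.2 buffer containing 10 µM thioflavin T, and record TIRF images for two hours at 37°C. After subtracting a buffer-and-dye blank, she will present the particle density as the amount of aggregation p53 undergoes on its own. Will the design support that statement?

**Review:** It will not, because the figure would understate the aggregation. With dilute, insect-derived full-length p53, a reaction containing 10 µM ThT yields less detectable aggregate. All three preparations would share that bias, and subtracting a blank cannot restore particles missing from the images.

The repair is one change to the buffer. ThT at 1 µM is enough to pick out single aggregates at her protein concentration and has no significant effect on their formation. She should keep the replicates and timing, and run both samples and blank at 1 µM.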